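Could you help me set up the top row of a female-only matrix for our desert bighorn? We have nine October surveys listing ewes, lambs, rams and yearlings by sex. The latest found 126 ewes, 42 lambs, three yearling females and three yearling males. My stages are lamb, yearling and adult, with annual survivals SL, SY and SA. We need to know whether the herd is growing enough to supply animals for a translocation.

Start by merging your ewe and yearling columns. Young sheep of either sex often get written down as ewes, in a proportion that shifts between surveys. Lambs per recorded ewe, applied only to adults, can therefore understate annual growth by a few percentage points.

For each October, compute R = lambs / (ewes + every yearling, sexed or not). Your latest value is 42/132, or about 0.32, however many yearlings were mislabeled.

The model must multiply R by that same mix of animals, so use this top row, with R from the October you are projecting to:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA].

The 0.5 keeps only female lambs. The first entry is doubled because this year's female lambs become next year's yearlings, each also standing in for a male. It does not mean they breed. If independent data show that surveys encounter the sexes unequally, replace 2 with one plus yearling males per yearling female.

To gauge your own misclassification, compare recorded yearling females with half the previous year's lambs times SL, given similar coverage. Your matching counts of three prove little, since both sexes get mistaken.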